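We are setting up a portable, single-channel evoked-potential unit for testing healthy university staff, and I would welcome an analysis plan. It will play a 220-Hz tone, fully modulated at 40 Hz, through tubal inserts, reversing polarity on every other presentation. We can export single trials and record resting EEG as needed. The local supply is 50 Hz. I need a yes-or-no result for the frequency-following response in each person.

Your unit alternates polarity, so adding the two polarity averages would cancel the responses you want, both at the carrier and at the sidebands created by modulation. Subtract them.

Then look beyond the carrier. A healthy listener occasionally passes at the upper sideband alone and would be missed at 220 Hz. The evidence is slim and concerns this tone at fixed polarity, so check whether the pattern appears on your unit. It is not established for the lower sideband.

1. Fix your targets before viewing responses. The carrier and the carrier plus or minus the modulation rate give 220, 260 and 180 Hz. None is a harmonic of your 50-Hz supply, so keep all three. The upper sideband is detected too seldom to replace the carrier. Analyze the 40-Hz envelope response separately.

2. Average each polarity in the time domain, subtract, and take the spectrum. About 1,140 accepted trials of a 450-ms tone at Fz is workable.

3. Use one test for everybody. You can subtract the resting power spectrum, compare each bin with the mean of the others by permutation, and look for a significant peak within ±2 Hz of each target.

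4. Put separate, matched silent epochs through the entire three-target rule, because every added target gives noise another chance. Tighten the rule if silence passes more often than your intended false-positive rate.

5. Record with the insert tube clamped. Electrical leakage carries the sidebands as well as the carrier, so a peak that survives cannot be counted as neural.

Report "yes" when any target clears these checks, and name the frequency. A sideband-only result is no reason to call a healthy person abnormal. When nothing passes, review the noise and trial count, then report "not detected" without inferring impairment.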